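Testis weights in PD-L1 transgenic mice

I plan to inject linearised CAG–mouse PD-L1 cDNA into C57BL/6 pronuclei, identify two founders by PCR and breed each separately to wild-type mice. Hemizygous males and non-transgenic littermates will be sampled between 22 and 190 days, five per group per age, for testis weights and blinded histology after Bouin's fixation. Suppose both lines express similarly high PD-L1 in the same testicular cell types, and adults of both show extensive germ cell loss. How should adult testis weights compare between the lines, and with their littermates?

I'll start with the injected DNA, which can break a host gene as well as deliver PD-L1. Could that cause the germ cell loss? The two founders represent independent insertions, and hemizygous males normally retain an intact copy of any disrupted autosomal gene. Both insertions would have to damage spermatogenesis by coincidence, so the shared transgene is a much likelier cause. CAG expression can vary with insertion site, but similar levels in the same cell types remove that reason for the lines to differ.

Bouin's fixative and subsequent alcohols can shrink tissue, so I'd weigh the testes fresh. Processing might create small gaps in sections, but it wouldn't remove whole germ cell layers selectively from transgenic animals. Since germ cells make up most of the adult testis, their extensive loss should substantially reduce its mass.

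I therefore expect adult testes to be similarly light in both lines, and clearly lighter than those of their age-matched non-transgenic littermates. As a rough estimate, they might be one-third to two-thirds of normal weight, depending on how complete the depletion is. Agreement between the lines would support PD-L1 overexpression as the cause.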